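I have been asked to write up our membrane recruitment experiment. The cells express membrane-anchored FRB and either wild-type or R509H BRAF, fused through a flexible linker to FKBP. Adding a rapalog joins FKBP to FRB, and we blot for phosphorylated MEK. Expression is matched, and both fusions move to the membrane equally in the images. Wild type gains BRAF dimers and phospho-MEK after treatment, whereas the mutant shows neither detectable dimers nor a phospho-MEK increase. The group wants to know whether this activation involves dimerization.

I have a drug response that vanishes in an interface mutant, so my first thought is whether the drug still binds. That becomes a real problem when a compound occupies the kinase's ATP pocket, which appears to be conformationally coupled to the interface. R509H can cost a type I inhibitor severalfold in affinity, and an underoccupied mutant can then look dependent on dimers. With such a compound, I would need affinities for both proteins before writing a conclusion.

Here, though, the rapalog binds FKBP and FRB. Those modules are identical in the two conditions and fold separately from the mutated kinase domain. Equal membrane recruitment also shows me that the drug did its job in both. I have no reason to order purified proteins or set up tracer displacement.

I will make the ordinary comparison, normalizing phospho-MEK to total MEK and comparing the change from vehicle between constructs across replicates. The recruitment images and dimer data will go alongside it. My write-up will say that the results support a requirement for dimerization in recruitment-induced BRAF activation.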